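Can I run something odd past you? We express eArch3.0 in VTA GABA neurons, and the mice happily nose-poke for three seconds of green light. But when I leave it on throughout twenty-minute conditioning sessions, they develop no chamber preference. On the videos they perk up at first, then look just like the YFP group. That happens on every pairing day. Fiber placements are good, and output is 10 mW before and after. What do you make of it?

My best bet is that the inhibition wears off. Three seconds of Arch gives a rewarding burst of dopamine, but under continuous light its hold on VTA GABA cells can weaken within a minute. Most of each pairing would then feel ordinary, which fits your videos.

Alternatively, the cells stay quiet while the dopamine system adapts, for example through D2 autoreceptors. Less likely, dopamine stays high and your conditioning assay is insensitive, since reward needn't show up as movement.

To separate these, record the GABA cells with an optrode through twenty minutes of light in two or three mice. If they stay quiet, measure accumbens dLight without a moving baseline correction. Falling dopamine suggests adaptation, while a plateau calls for checking the assay with a known reward.

If firing returns, use intermittent light, or switch to eNpHR3.0 if you need continuous inhibition. It can keep these cells suppressed for a whole pairing with about 10 mW of 532 or 561 nm light. That may not hold in every setup, so repeat the recording, comparing early and late firing and checking for rebound. The fallback is to validate stGtACR2 at 1 to 3 mW of blue.

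Meanwhile, repeat conditioning in fresh contexts with three seconds on and about twelve off, alongside YFP controls. That helps with both escape and adaptation, and reduces the heating from 10 mW. Ramp each pulse down over half a second, since rebound GABA firing can be aversive. If preference still doesn't develop, trigger the pulses on chamber entry, which is closer to the task you know works.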